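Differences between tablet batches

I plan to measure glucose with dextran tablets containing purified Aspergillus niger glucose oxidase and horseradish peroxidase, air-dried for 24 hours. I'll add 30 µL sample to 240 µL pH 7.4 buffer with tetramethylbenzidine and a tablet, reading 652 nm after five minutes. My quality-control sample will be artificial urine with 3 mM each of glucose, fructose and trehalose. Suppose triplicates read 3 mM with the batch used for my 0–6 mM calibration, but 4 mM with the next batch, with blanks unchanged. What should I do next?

Let's write down what differs between the 4 mM reading and its calibration. The tablets come from another batch, and the sample contains urine salts and two extra sugars that the standards may lack.

Could those sugars supply the extra colour? Glucose oxidase is highly selective for glucose, so direct oxidation of fructose or trehalose is negligible. Contaminating trehalase could release glucose, but it would have to split about a sixth of the trehalose within five minutes at pH 7.4, well above the acidic optimum typical of secreted fungal enzymes. That is a lot to ask of a purified preparation. The same mixture also read correctly with the first batch, so we would need a new contaminant, which is especially unlikely if the enzyme lot is unchanged.

Now consider what we assumed would cancel. At five minutes, colour probably depends on how much active enzyme survived drying and how quickly the tablet dissolves. Those factors cancel only when standards and samples share a batch. A response roughly a third higher is plausible from loading or drying differences, and blanks would stay unchanged because they contain no glucose.

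So we should run a fresh 0–6 mM curve with the new tablets, preferably in artificial urine, and reread the control against it. We expect a steeper curve and a result back near 3 mM, after which we calibrate every batch separately. Only if it stays high would we test glucose-free trehalose and fructose samples and remake the control.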